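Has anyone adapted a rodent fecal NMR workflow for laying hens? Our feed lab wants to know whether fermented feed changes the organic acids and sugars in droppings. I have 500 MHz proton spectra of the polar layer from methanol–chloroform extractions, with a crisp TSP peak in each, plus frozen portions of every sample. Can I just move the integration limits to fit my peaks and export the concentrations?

Moving the limits is not enough, because everything between them gets counted. Extracted droppings can give a wide swell under the peaks at 1–5 ppm, however crisp TSP looks. It probably comes from leftover macromolecules, and if it varies with feed, you could report a metabolite change that never happened. Normalizing will not help, since the error is added to each area.

First, plot all the birds together on the same scale and zoom in there. Check whether the floor between peaks varies, especially by feed. If it is flat and uniform, go ahead and integrate.

Otherwise, your best option is to make fecal water from the frozen portions and put it through 3 kDa filters. Give these ten rinses to get rid of glycerol, then spin the samples at 4 °C and 14,000 × g for 30 minutes.

If you cannot do them all, filter matched portions from each feed and process your existing phased spectra like this:

1. Turn a trial width W into points with n = W/(Hz per point).
2. Calculate z(i) = y(i) − min[y(i−n), …, y(i+n)], where y is the original intensity.
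3. Average the first sixteenth of z, which must contain no peaks, and take that value off the whole trace.
4. Repeat at several widths, and keep the one closest to the filtered baselines for every bird. This matters especially for you, because the usual 175 Hz starting value suits rats better than chickens. Going too low shaves real peaks, and going too high leaves the swell.
5. Cut out the now wider water region, check that the floors coincide, and compare new integrals with old ones to gauge the inflation.

A feed effect should survive modest width changes and appear in the filtered portions. Do not pool filtrate and extract concentrations, as extraction losses remain. Validation is thin, and fitted sugars can even rise after correction, so check your main compounds by standard addition.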